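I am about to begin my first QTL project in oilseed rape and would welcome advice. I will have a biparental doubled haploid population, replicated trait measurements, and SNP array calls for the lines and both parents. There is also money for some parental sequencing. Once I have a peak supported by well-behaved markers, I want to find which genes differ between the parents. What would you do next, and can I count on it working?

Establish first that both parents possess the interval. A SNP can behave perfectly even when one parent's C segment has been replaced by an extra copy of the A homoeologue. Routine filtering hides the surrounding failures, leaving you seeking alleles of absent genes.

Open the raw calls and look for consecutive markers missing in one parent and the same half of the lines. Record that stretch as present or absent per line, whatever the odd clean SNP says, and compare trait values.

Then align about tenfold long reads from the suspect parent to the intact parent's assembly, omitting secondary alignments. A replacement leaves almost no depth on C and twice the chromosome average on A. Finish by amplifying and sequencing both junctions.

No, success is not guaranteed. The procedure is workable, but it rests on one A05-for-C05 replacement on the 60K array and has not been shown to beat alternatives. Inspecting raw calls costs little, so begin there. Compare alleles if calls and depths are normal, and pursue both lost and doubled genes if you confirm replacement.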